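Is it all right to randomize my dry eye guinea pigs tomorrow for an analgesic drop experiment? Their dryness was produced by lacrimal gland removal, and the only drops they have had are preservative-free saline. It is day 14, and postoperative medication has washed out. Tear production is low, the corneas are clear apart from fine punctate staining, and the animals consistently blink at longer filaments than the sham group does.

Yes, take your baseline and randomize. Waiting until about day 21 matters with continuous 0.2% benzalkonium chloride plus scopolamine, where corneas are injured and almost numb around day 10 before turning hypersensitive. Your animals were induced surgically and have had no such chemical exposure. They already show the dryness and heightened sensitivity you want to treat, without ulcers or edema. Assign them to drug or vehicle, test both groups alongside the shams with a masked observer, and continue routine corneal examinations.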